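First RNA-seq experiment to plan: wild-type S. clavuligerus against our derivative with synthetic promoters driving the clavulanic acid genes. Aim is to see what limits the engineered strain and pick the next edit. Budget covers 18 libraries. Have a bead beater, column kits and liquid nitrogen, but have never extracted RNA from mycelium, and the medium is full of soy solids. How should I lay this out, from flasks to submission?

I'd use two strains, three time points and three independent cultures. First run a pilot measuring clavulanic acid and growth (by DNA content, given the solids), and practice extractions on it. Sample both strains every 12 hours until each plateaus, because even nominally constitutive promoters may start later and stay active longer than native ones. Choose the engineered strain's production onset, peak rate and early slowdown, matching the wild type by growth stage. Then grow four separately seeded flasks per strain, leaving one spare, and sample each repeatedly.

Keep the soy medium, since the bottleneck may depend on it. Mix 1 to 2 mL of culture immediately with two volumes of RNAprotect Bacteria, leave five minutes, pellet and freeze in liquid nitrogen. Take duplicates, plus untreated supernatant for glycerol, phosphate and clavulanic acid, assaying the last promptly because it degrades.

Bead beat in TRIzol with 0.1 mm beads for three 30 second bursts, cooling between them. Spin out debris, separate with chloroform, then column purify and treat with DNase. If columns clog or purity is poor, halve the input. Balance strains across extraction batches.

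Aim for RIN above 7, about 1 µg RNA and no PCR product without reverse transcription. Ship on dry ice, requesting stranded libraries, rRNA depletion suited to high-GC bacteria and 10 to 15 million reads each.

In the analysis, first check that your targeted genes rose, using all three time points so you don't mistake a late promoter for a weak one. Compare the operons with each other too, since rebalancing them may help more than strengthening them all. Then examine arginine supply, glycerol use, export and competing clavam and cephamycin pathways.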